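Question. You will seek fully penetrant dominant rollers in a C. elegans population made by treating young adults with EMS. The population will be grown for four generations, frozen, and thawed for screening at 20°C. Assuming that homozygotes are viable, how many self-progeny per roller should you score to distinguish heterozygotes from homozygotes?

Model answer. The calculation requires each animal's germline to match its body. Late mutagenesis can undermine this, because lesions may become mutations only after the next embryo starts dividing. That probably accounts for non-transmitting F1 candidates, and is the reason to treat L2s for F1 screens.

However, it requires an embryo to inherit unresolved damage. After four generations, repair and replication have removed or diluted away the original lesions. These rollers received established mutations at fertilisation, so ordinary segregation applies.

A heterozygote gives three-quarters rollers, and the chance that twenty progeny all roll is 0.75 to the twentieth power, about 0.3%. Keep the treatment as planned, score twenty progeny each, and call the parent homozygous if all of them roll.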